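To remove a fly larva's salivary glands, geneticists switch on a death gene with a driver, a genetic switch catalogued as specific to those glands. With several such drivers every larva dies, probably because vital tissues are hit too. The glands then look indispensable, although glandless larvae can survive on soft food.

Immunologists counting macrophages from the mouse abdominal cavity often rely on the surface protein CD115. Apparent dendritic cells carry it as well, and swell the count until a second stain separates them. In both cases, a label reaches further than its reputation.

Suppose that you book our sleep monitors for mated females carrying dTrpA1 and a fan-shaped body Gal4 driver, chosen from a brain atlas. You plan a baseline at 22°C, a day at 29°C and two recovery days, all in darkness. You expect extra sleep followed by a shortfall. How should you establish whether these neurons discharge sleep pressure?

Your driver is the label, and a brain atlas vouches for it only in the brain. Many such drivers also reach the ventral nerve cord, whose neurons would be your counterpart of the vital tissues or dendritic cells. Their effects would be credited to the fan-shaped body. Here a second stain is not enough, because seeing extra cells doesn't tell you what they do.

Sleep during activation and its loss afterwards can depend on different cells, with the loss probably arising in the cord. The evidence comes from one driver, so we advise testing yours before inferring homeostasis. Run it with and without tsh-Gal80, which represses Gal4 in the cord, alongside matching parental controls. Confirm with GFP that cord signal disappears while your target stays labelled. Then test whether Gal80 changes each phase separately. If induction stays comparable but the shortfall vanishes, do not report a homeostatic rebound.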